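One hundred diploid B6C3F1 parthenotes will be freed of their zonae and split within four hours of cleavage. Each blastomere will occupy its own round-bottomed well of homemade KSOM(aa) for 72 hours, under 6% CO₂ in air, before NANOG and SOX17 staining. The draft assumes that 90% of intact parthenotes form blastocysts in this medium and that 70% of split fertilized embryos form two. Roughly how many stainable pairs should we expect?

Comments. Zona-free sisters can stick together again, but separate wells rule that out.

The weak point is that both planning figures describe something with only one of the two alterations being made. Multiplying such figures looks cautious, yet assumes that neither alteration changes the response to the other. Where they interact, the real yield can lie far below the product.

Here the multiplication gives 63 pairs, and you may get very few. Homemade KSOM(aa) can largely fail separated parthenote blastomeres while supporting both intact parthenotes and fertilized halves. This could not be deduced from your figures, and its cause is unknown. It is known from one laboratory, under conditions like yours. Nearly all pairs should survive the split itself, so the first day's work will give no warning.

Replace the forecast with a measurement:

1. Start with SAGE 1-Step, a commercial single-step human IVF medium, and choose a second, such as CSC or GM501.
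2. Assign about 25 split parthenotes to each from shared activation batches. Use 75 µL per blastomere at 37°C, without oil or medium changes.
3. At 72 hours, record the fraction of pairs with two blastocysts, and take its lower confidence bound.
4. Multiply that bound by your rates of diploid cleavage, pair survival and recovery through imaging. Divide the number of pairs you need by this product to obtain the oocyte number.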